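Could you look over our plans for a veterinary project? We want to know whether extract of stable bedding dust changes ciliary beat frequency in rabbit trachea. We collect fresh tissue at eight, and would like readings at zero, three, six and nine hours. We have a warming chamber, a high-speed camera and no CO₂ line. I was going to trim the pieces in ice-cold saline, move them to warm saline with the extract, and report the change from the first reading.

Saline and a before-and-after comparison are the usual choices, but the bath itself can produce the injury you are looking for. In mouse trachea, cold saline immediately silences over a third of beating cells, and warm saline stops beating within about six hours. The essential additions are potassium and glucose.

1. Per liter, dissolve 8.77 g NaCl (150 mM), 0.309 g KCl (4.15 mM) and 1.80 g anhydrous D-glucose (10 mM). Keep the glucose, because the salts alone preserve normal function for only about two hours. Mouse cilia keep beating for twelve hours in this mixture without added calcium, magnesium or buffer.

2. Trim, hold and film in this solution at 37–37.5 °C without CO₂. Do not refrigerate spare pieces for later.

3. Run a nine-hour pilot beside L-15 with 10% fetal bovine serum, checking frequency, flow, viability and pH. The mouse evidence is thin and covers only frequency for this recipe, and rabbit tissue is unvalidated. Use the L-15 if it preserves your tissue better.

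4. Check whether the extract shifts pH. If you need controlled pH, or suspect an effect that requires extracellular calcium, add buffer or calcium to both groups.

5. Pair every exposed piece with an untreated piece from the same rabbit, filmed at the same hour. Mouse frequency rises by roughly a third with glucose and also rises in rich medium, so an unchanged reading could conceal inhibition.

6. Film one second at about 300 frames per second for frequency. Then film ten seconds at 30 frames per second to count beating cells and track 1 µm beads, since scattered survivors can beat normally while moving no fluid.

7. Divide each bead's net displacement by its path length. Fresh mouse tissue exceeds 0.9, whereas about 0.2 indicates Brownian motion.

Report exposed minus untreated values at each time, with the rabbit as your replicate.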